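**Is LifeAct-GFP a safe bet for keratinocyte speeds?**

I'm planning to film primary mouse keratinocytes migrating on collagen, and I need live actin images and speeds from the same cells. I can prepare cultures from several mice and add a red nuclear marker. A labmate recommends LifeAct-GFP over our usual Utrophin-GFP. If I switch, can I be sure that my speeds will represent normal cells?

Most people would first express the construct, look for crisp filaments and healthy cells, and start tracking. That cannot show whether speed has changed. In Drosophila pupal fat body cells, GMA-GFP and Utrophin-GFP can alter speed while labelling actin well, so choosing by appearance can give a biased baseline. Your keratinocytes may or may not respond similarly.

So no, you can't be sure. LifeAct-GFP can label those fly cells with no detectable effect on speed, which makes it a sensible first candidate. However, that preference rests on one line per reporter in one cell type, and LifeAct perturbs actin in some systems.

Check it this way:

1. Decide beforehand how large a speed bias would affect your conclusions.
2. Split the cells from each mouse into two cultures. Give both the nuclear marker, and give one LifeAct-GFP at the level you intend to use. Put the other through the same delivery procedure without the actin probe.
3. Match the collagen coating, medium, cell density and imaging conditions. Use the same frame interval, because longer intervals give lower measured speeds.
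4. Track nuclei in both cultures, so that the measurement does not depend on the actin signal. Correct or delete faulty tracks, and apply the same track-length rule throughout.
5. Average the speeds in each culture, then subtract the reporter-free mean from the LifeAct mean for each mouse. Mice are your replicates.
6. Calculate the 95% confidence interval as the mean difference ± t × s/√n. Here s is the standard deviation of the differences, n is the number of mice, and t is the critical value for n − 1 degrees of freedom.

If the interval is too wide to judge, add mice. If speed shifts, lower expression or try another reporter and retest, or take speeds from reporter-free cultures. Keep LifeAct-GFP when the whole interval lies within the limits you set.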